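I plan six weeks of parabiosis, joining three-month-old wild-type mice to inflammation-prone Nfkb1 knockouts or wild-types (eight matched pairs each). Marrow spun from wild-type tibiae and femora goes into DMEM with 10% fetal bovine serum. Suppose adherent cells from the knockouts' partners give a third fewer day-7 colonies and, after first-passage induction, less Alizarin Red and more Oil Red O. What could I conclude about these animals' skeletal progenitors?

The obvious reading is that sharing blood with an inflamed partner reduces colony-forming progenitors and biases their progeny from bone towards fat. Could the cultures instead contain immigrant knockout progenitors? Blood cells exchange readily between parabionts, but skeletal progenitors are tissue-resident, barely circulate and engraft poorly in undamaged marrow. Losing a third of the colonies through replacement would require substantial engraftment, which is implausible in six weeks. Surgery and pairing affect both groups.

The reading therefore holds, provided it is consistent across pairs. Exposure to the knockout's circulation is sufficient to lower the wild-type animals' own progenitor colony formation and favour adipogenic over osteogenic differentiation, a bias that persists through passage.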